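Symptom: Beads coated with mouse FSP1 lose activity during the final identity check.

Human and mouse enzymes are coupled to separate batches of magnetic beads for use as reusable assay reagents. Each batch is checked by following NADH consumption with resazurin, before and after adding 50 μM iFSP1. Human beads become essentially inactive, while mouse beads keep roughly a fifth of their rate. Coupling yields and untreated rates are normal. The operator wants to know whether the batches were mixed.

An inhibitor that separates species cleanly in cells may separate their isolated enzymes only over a limited dose range. In solution with NADH and resazurin, iFSP1 half-inhibits human FSP1 around 0.33 μM and mouse FSP1 around 13 μM. Pure mouse enzyme should therefore keep only about a fifth of its rate at 50 μM, and this symptom does not demonstrate mixing.

Remedy: Recalibrate on beads, since the solution values may not carry over.

1. Couple verified protein of each species separately.
2. With bead loading and substrates fixed, measure rates at 0.01–100 μM inhibitor, omitting doses that precipitate.
3. Subtract uncoated-bead blanks and express rates as fractions of the solvent rate.
4. Fit f = 1/[1 + ([I]/IC50)^h] for IC50 and slope h.
5. Move the check to the square root of the product of the IC50 values, about 2 μM if immobilization changes little.
6. Establish limits through independent runs of both reference batches, and require a gap between them.

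Titrate any intermediate batch fully before discarding it.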